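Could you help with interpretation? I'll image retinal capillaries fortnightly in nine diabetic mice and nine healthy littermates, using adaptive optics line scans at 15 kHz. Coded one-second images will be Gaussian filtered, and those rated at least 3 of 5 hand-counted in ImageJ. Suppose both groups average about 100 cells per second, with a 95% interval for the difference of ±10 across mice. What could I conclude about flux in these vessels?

A line scan across a capillary records a change in scattered light as each blood cell crosses the beam. At 15 kHz and 100 cells per second, there are about 150 lines per cell passage interval, so cells are well sampled and modest Gaussian smoothing should not merge them. One second also spans several mouse heartbeats. The count measures flux directly, without assumptions about speed or diameter, and a real fall would appear as fewer cell profiles.

Counting by eye could introduce an observer effect, particularly where cells touch. However, the images are coded, so a generous or conservative counter should affect both groups alike. Even a shared 10% undercount would only shrink a true difference of 20 cells per second to 18. Concealing it would require a large error specific to one group, which is unlikely with well-resolved cells in single file.

The quality threshold could also hide a difference if diabetic lens clouding, or an absence of moving cells, caused abnormal vessels to be rejected. Clouding mainly affects visibility regardless of flow, and masking a substantial change would require many flow-related exclusions. Nothing given suggests that, and rejection rates by group would show an imbalance.

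The supported conclusion is that mean cell flux in these measurable, perfused capillaries is similar in diabetic and healthy mice over the period studied, with differences beyond about 10 cells per second, or 10%, excluded at 95% confidence. Smaller changes remain possible, and the result does not address capillary dropout, intermittent stalls or total retinal flow.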